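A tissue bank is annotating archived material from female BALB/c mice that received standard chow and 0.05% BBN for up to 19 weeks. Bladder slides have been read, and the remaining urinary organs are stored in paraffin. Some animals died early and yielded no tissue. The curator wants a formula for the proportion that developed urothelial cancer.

Counting positive bladders would miss most cancers. On chow, these females mainly develop invasive renal pelvis or ureter tumors, the likeliest cause of their early deaths. Other diets can change the site, and evidence is thin, so section both sides throughout.

With L left-positive and R right-positive mice, B bilateral cases get counted twice. Thus U = L + R − B, and upper tract incidence among N examined mice is U/N. Each of D unexamined casualties could be negative or positive, giving bounds of U/(N + D) and (U + D)/(N + D). Catalog bladder incidence separately.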